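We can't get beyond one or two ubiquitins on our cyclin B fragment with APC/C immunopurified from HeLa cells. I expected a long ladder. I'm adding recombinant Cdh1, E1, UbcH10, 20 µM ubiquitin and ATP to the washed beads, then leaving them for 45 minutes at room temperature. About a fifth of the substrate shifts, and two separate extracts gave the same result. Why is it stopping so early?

The likeliest reason is that you have no UBE2S. UbcH10 attaches the first ubiquitins and builds short chains, while UBE2S extends them through K11. With only a fifth of the substrate shifting, initiation is probably weak too.

1. Supply the elongating enzyme by adding 0.5 to 1 µM UBE2S alongside UbcH10. Avoid C-terminal tags, because its tail docks onto APC/C. Use about 100 µM wild-type ubiquitin, checking that your stock isn't methylated, lysine-free or K11R.

2. There may be too little active APC/C, so substrate falls off and rarely rebinds. Triple the beads, preload with Cdh1 for 30 minutes, lower the substrate to about 100 nM, and shake at 30°C with an ATP-regenerating system. Extracts from G1 cells help by avoiding Emi1 and checkpoint inhibitors.

3. Co-purifying deubiquitylases may be trimming the chains. Add 2 µM ubiquitin aldehyde to block most of them.

Run your current reaction beside one with UBE2S, one with more beads and one with inhibitor, sampling at 15, 45 and 90 minutes. Longer chains with unchanged conversion mean you've fixed elongation and should work on initiation next.

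If none helps, check that your fragment retains its D box and neighbouring lysines, and try securin as a positive control.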